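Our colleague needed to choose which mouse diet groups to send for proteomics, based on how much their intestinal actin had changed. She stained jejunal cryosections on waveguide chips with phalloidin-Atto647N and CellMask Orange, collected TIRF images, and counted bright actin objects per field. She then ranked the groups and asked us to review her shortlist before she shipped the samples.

Counts like these can arise partly from the staining. On waveguide chips, pairing phalloidin with CellMask leaves dense bright spots that phalloidin alone does not, so her ranking may reflect deposits. Changing to Atto565 will not cure this.

She should report scattered dense spots as probable co-staining artifacts and exclude them, although brush borders remain interpretable. Because the size of the bias is unknown, the shortlist should wait. She should stain adjacent sections on separate chips, one per dye, check that bare waveguide is free of spots, and rank the groups again using phalloidin-only counts.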